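Anyone mapping radioactive grains in a resin section would naturally take each hotspot for a grain. In a high-voltage gas detector, though, dust and air pockets also make spots, probably by electrical discharge. Timing helps separate them, since long-lived sources hold steady while the impostors fade or climb.

A histologist looking at a bone graft grown in gel likewise takes round holes for fat cells. Yet the holes can lack fat altogether, probably being leftover gel, and it takes fat-specific stains to tell. In both fields, a simple shape has several origins, and crediting them all to one inflates its count.

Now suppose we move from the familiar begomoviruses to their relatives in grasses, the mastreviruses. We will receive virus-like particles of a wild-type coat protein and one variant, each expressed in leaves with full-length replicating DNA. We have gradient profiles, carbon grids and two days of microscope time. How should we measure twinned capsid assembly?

A two-lobed particle is our hotspot or hole, and its other origin is the double, two isometric shells lying together. With full-length DNA, a protein unable to build the geminate interface can still give abundant doubles that band like wild type. Whether this variant does so is unknown, but counting pairs could hide a total defect.

Our distinguishing test is the junction. Don't rely on half-length DNA as a cross-check, because mastrevirus protein may yield no recoverable particles with it. Negatively stain both samples identically, fix criteria on wild type and score blind. Report geminates as a fraction of geminates, doubles and singles together, listing ambiguous particles separately. Admit a pair as geminate only when a straight line crosses its full width.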